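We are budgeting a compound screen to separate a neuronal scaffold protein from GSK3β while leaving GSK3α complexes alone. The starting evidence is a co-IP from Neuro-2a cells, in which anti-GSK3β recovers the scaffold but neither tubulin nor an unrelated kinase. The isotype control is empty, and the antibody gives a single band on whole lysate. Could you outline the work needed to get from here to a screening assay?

First repeat your pulldown, unchanged, in GSK3β-knockout lysate, and blot it for GSK3α as well as the scaffold. Your screen assumes that β carried the scaffold onto the beads. However, a single Western band shows selectivity only toward denatured protein. In native lysate the antibody might also capture α and its partners, and every control you describe would still pass.

Run parental cells alongside, with input, IgG and IP lanes for all three proteins. Check the antibody's target region against α, and use an α-selective antibody for detection. Compare α in the two inputs, since any increase in the knockout could inflate its capture.

Should α and the scaffold remain in the knockout input but be missing from the precipitate, recovery requires β, and you can begin assay development. Test purified proteins next, because co-IP does not establish direct binding.

Should both persist above IgG, hold the compound order. The scaffold could associate with either kinase or both. Settle that with another antibody validated by knockout IP, supported by a scaffold pulldown blotted for each kinase, and build the assay around the answer.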